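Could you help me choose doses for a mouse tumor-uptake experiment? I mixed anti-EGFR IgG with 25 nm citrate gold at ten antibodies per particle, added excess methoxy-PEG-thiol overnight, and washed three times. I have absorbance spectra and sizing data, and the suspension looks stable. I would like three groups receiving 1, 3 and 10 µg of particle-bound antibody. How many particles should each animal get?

Dose from measured loading. Overnight excess thiol and washing can leave adsorbed IgG undetectable, even when added first and below saturation.

Remake the particles with a sulfur anchor. React IgG with 2.5 equivalents of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate (pH 8.6, overnight, 4 °C), incubate with bare gold for two hours, then backfill and wash. Expect about half to remain.

Laboratories report mixed results, so strip both batches with DTT and hot SDS, and quantify by SDS-PAGE against unmodified and PEGylated standards. Divide each intended dose by the measured antibody mass per particle.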